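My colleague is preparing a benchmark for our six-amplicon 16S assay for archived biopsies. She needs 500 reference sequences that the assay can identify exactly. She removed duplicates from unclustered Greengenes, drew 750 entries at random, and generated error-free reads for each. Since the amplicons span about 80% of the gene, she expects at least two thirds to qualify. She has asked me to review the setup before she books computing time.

Most people would begin as she did, by treating gene coverage as a guide to the share of identifiable sequences. But this database is packed with close relatives, and an entry fails if just one of them matches it at every sequenced position. Six regions greatly reduce the number of such matches, yet leave only around 40% of entries unique, roughly double the share for V4. She should expect about 300 usable sequences.

I recommend counting before drawing. She should amplify the whole database in silico, tolerating about two mismatches per primer, and keep the bases her reads cover after primer removal. Entries with the same sequences and amplification failures across all six regions form one group. The fraction that amplify and have no companion is p. Checking only within her 750 would miss nearly all the competing relatives.

For a 99% chance of success, she needs the smallest N with Np − 2.33√(Np(1−p)) ≥ 500. That is about 1,390 at p = 0.39. This rate comes from a single panel, so if she cannot count first, 0.35 and about 1,560 draws would be more cautious.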